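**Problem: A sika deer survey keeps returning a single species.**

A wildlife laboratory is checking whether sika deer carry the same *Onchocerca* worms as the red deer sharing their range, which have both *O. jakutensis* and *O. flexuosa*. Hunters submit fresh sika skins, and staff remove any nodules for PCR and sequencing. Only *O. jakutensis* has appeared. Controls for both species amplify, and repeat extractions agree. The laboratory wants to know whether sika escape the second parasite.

**Action:** Inspect the skinned carcasses as well, before anyone trims them. In red deer, *O. flexuosa* nodules usually stay behind in the back-muscle fascia while *O. jakutensis* nodules leave with the skin. If sika are similar, these submissions could yield one species even when both are frequent. PCR controls cannot reveal a loss that happens during skinning.

**Procedure:**

1. Have hunters tag each skin and carcass as a pair, whether or not they notice lumps.
2. Examine the flesh side of the skin, then the exposed fascia along the back, from shoulder blades to sacrum, and on the thighs.
3. Label nodules by animal, surface and region. Enter any missing surface as unexamined.
4. Confirm species by morphology and nd5 or cox1 sequence.

**Check:** The red deer pattern may not hold in another host or with another skinning technique. Make a table of species against surface to find out what happens in your material.

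**Interim report:** List *O. jakutensis* as confirmed, and leave the status of *O. flexuosa* in sika open.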